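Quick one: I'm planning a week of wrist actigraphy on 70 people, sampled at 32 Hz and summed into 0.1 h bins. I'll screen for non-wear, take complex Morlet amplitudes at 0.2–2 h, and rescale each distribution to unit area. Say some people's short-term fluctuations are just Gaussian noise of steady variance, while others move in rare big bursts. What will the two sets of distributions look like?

Start from the fact that the wavelet transform is a linear filter. Gaussian input gives Gaussian real and imaginary coefficients, and for a well-sampled complex Morlet these are essentially independent with equal variance. Their modulus therefore follows a Rayleigh distribution.

You might wonder whether the transform could manufacture long tails at short timescales. That would require something like changing variance within the record, which a fixed linear filter cannot create from steady Gaussian noise. Overlapping wavelets correlate neighbouring amplitudes and make the histogram rougher, but leave its expected shape alone. Real sleep and wake periods would mix variances, though that falls outside your steady-variance case.

The other thing to consider is that a 0.2 h period sits exactly at the Nyquist limit of your 0.1 h bins. There the imaginary component largely vanishes, pushing the Gaussian group towards a half-normal shape. Its tail is still light, so it won't mimic rare large bursts. Finer bins from your 32 Hz data would remove this edge effect.

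So expect the Gaussian group to show a Rayleigh hump that rises from zero, is mildly right-skewed and falls quickly. Its standard deviation will be about 0.52 times its mean, with only about 0.1% of amplitudes above three times the mean. The bursty group will show a sharp peak at low amplitude from the quiet stretches and a much longer right tail from the bursts. The contrast should be strongest at timescales near the burst duration and soften where longer wavelets average several bursts together. Unit area alone leaves differences in width, so also divide amplitudes by each person's mean at each scale if you want to compare shapes. The Gaussian curves will then collapse together, while the bursty ones keep their heavier tails.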